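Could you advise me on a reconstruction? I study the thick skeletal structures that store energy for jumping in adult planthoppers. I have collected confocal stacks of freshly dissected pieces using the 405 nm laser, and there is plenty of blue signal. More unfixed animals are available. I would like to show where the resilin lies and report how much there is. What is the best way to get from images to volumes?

Stacks like yours arise when violet light excites both chitinous cuticle and, probably rather weakly, resilin. Both emit blue, so counting bright voxels would tend to inflate the resilin volume by an amount nobody has established. Give resilin its own signal with Acridine Orange.

Clean the muscle from new specimens and take wide-field ultraviolet pictures through a DAPI filter set. Soak the pieces overnight in the dye at 0.01 mg/ml in PBS containing 1% Triton X-100. Pass them through ethanol into methyl salicylate, trying one first to see that it keeps its stain.

Collect two channels: 520–580 nm under 488 nm excitation for resilin, and 410–465 nm under 405 nm excitation for cuticle. Use an unstained piece to set the detector offset so that cuticle disappears from the first channel.

Segment the dye first, and call the remaining blue material cuticle. Multiply voxel counts by voxel volume, stretching z by about 1.54 if your objective works in air. Finally, vary the threshold and compare your outlines with the ultraviolet pictures, since this dye can bind other materials.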